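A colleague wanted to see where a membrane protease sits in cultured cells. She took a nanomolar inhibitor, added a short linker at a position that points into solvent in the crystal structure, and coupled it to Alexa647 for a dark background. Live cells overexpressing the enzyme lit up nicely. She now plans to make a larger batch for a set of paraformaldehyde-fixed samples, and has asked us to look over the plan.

The usual approach is to find an exposed attachment point and then pick the dye for its optics, which overlooks that the dye is about as large as the inhibitor and becomes part of the ligand. Changing it can shift potency a hundredfold. Her live images offer little reassurance, since a weakened probe can stain unfixed overexpressing cells yet fail after fixation.

Before scaling up, she should make the Alexa488 conjugate. This sulfonated rhodamine is a better first bet than the cyanine Alexa647, although that preference rests on narrow experience with BACE1. She can check it by measuring both conjugates beside the parent inhibitor in one activity assay, with probe-only wells to reveal dye fluorescence in the readout.

She should then apply the tighter binder to fixed and unfixed cells at 100 to 300 nM for 15 minutes at room temperature. Preincubation with about 2 µM unlabeled inhibitor should abolish the signal. If only unfixed cells stain, she can try labeling before fixing. Autofluorescence should decide only between probes that pass these checks.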